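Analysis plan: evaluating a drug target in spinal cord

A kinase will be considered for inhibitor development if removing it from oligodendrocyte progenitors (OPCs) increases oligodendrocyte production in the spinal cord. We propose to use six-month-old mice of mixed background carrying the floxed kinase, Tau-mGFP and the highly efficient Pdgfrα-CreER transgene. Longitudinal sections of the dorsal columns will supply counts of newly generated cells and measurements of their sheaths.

The driver and reporter will be selected together before any cohort is bred. In motor cortex and corpus callosum, the proposed combination produces so much GFP that single OPCs and new oligodendrocytes cannot be recognized, even though the driver is reported to be specific with Rosa26-YFP. The mechanism is unknown. The problem is known from the brains of one adult C57BL/6 colony, so our tissue and background require their own check.

Our intended tracing driver will be the less efficient Pdgfrα-CreERT2 line, which labels a countable subset in brain. Stock records must identify it as the 2008 transgenic, distinct from the 2010 BAC line.

We will pilot it with Tau-mGFP, staining cord for GFP and PDGFRα on day 7 and at the final time point. Littermates of the same genotype will receive vehicle. Breeding will proceed if induced cells can be resolved individually and vehicle tissue is nearly blank.

Tracing animals will receive four daily gavages of tamoxifen at 300 mg/kg. PDGFRα staining and morphology will define cell classes. The share of OPCs expressing GFP must match between genotypes before fates are analyzed.

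Kinase deletion will be quantified independently of the reporter. Our provisional expectation, borrowed from a single other gene, is about half of OPCs with the tracing line and about 90% with the efficient line. A useful target could therefore look weak in the tracing data.

For that reason, production will also be measured with the efficient driver in mice lacking Tau-mGFP. EdU will be supplied in drinking water at 0.2 mg/mL for 24 days, starting seven days after the first gavage. We will check that nearly all spinal OPCs are labeled before comparing densities of EdU-positive, CC1-positive cells. This cannot confirm sheath measurements, which will remain results of partial deletion.

The kinase will be advanced or rejected only after the EdU comparison is complete.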